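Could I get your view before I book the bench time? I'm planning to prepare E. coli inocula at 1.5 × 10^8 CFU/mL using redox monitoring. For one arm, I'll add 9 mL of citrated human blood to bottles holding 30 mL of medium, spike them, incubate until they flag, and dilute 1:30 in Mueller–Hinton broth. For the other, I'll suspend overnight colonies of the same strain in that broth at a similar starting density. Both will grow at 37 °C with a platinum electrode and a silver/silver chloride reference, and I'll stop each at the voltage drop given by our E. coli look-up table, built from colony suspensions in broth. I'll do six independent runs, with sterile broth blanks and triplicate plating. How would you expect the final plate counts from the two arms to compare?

A cell in the bottle grows in warm, rich medium until its carbon dioxide output triggers the flag, typically at roughly 10^8 to 10^9 CFU/mL. Diluted promptly, it finds fresh broth at around 10^7 CFU/mL and soon resumes dividing. A cell from an overnight colony is more likely to be starved and needs longer to restart. That difference could shift the finishing time by tens of minutes, but the endpoint is a voltage drop. With several doublings to go, both populations should be growing exponentially by the time they are measured.

The bottle cell also brings blood with it, which could buffer the redox change or coat the platinum. Blood makes up 9 of 39 mL, so after dilution it is about 0.8% of the culture. Its haemoglobin is mostly inside red cells and exchanges electrons poorly with the electrode, and the added plasma protein is modest beside the broth's own organic content. The citrate is too dilute to restrict growth.

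The strongest version of the concern is that haemoglobin releases oxygen as the bacteria consume it, delaying the voltage drop. As a rough estimate, this much blood holds at most 70 µM oxygen, compared with about 200 µM dissolved in the broth. Near 10^8 CFU/mL, E. coli would use that extra supply in about five to ten minutes. A twofold error would need a delay of a full doubling, around 20 to 30 minutes, so any overshoot should be modest. Cells keep dividing after the stop, so both arms should be diluted and plated equally promptly.

The final counts should be similar, with both near 1.5 × 10^8 CFU/mL and mostly within about 1 to 2 × 10^8. The blood arm may finish sooner or count slightly higher, but the broth-derived table should serve for both, and the experiment is worth booking as planned.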